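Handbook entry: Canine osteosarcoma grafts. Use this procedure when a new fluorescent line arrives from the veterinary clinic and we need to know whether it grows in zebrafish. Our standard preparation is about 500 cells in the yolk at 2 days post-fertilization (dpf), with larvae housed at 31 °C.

1. Inject a perivitelline group too, because cells that thrive elsewhere may expand, stall, or dwindle in yolk.
2. Image daily, because endpoints can hide growth. Mouse B16 melanoma at 31 °C gains roughly 70% in three days (150% for tumor-repopulating cells), then crashes at 5 to 6 dpf. Dexamethasone prevents this, suggesting host immunity.
3. Plot area × mean fluorescence, summed over all deposits, as a percentage of baseline, because injections vary.
4. Choose the site and scoring day from your own curves, because labs disagree and your line may never peak.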